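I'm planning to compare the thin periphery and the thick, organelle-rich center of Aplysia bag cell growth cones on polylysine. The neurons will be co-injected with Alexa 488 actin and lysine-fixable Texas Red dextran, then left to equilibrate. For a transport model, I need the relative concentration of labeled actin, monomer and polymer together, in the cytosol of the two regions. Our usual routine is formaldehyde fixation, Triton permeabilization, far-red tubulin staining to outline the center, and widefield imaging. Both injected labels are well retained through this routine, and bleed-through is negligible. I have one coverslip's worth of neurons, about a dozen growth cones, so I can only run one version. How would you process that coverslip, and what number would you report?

The periphery is thin, the center is thick and crowded, and your model needs actin per unit of cytosol. A widefield pixel collects Alexa 488 light through the whole depth of the growth cone, so its brightness reflects concentration multiplied by the cytosolic volume beneath it. Thickness raises the central signal, while organelles lower it by displacing cytosol.

The dextran experiences both effects, because it fills the cytosol and stays out of most organelles. Dividing actin by dextran should therefore cancel both, which a simple height correction would not do.

Now consider whether processing spoils that ratio. The obvious worry is that Triton washes out monomer and dextran, leaving mainly filaments. But you know both labels are well retained, so there is little reason to abandon permeabilization and lose your tubulin boundary. Bleed-through is negligible too. Alexa 488 reports both monomer and polymer, as you require, and strong self-quenching is unlikely at tracer levels. Dense actin mesh could exclude some dextran, though I would expect a small effect with the usual small dextrans.

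That leaves light from sources other than your labels. Central organelles may autofluoresce, although a good injection should outshine them. Background matters most in the periphery, where a small subtraction error could distort a faint dextran denominator.

Run your usual fixation, Triton treatment and tubulin stain, then take unsaturated widefield images. For each region, divide summed, background-subtracted actin intensity by the corresponding dextran intensity within the same mask. Report the peripheral ratio divided by the central ratio for each growth cone, summarized as a geometric mean with a confidence interval, grouping cones from the same neuron. A value of one means equal cytosolic concentrations. Check that peripheral dextran stands clearly above nearby background, and leave one neuron uninjected to gauge autofluorescence. I am quite confident this gives the quantity your model needs, with precision limited mainly by the dim periphery.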